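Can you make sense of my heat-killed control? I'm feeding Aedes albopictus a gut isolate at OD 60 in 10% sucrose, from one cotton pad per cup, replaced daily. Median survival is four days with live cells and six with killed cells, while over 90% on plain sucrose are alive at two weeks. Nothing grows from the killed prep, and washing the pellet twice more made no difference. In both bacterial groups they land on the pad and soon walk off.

My best bet is that both bacterial groups are refusing their only drink and dying of thirst and starvation. Plain sucrose cannot control for this, because it doubles as clean water. OD 60 is very dense, killed cells can be just as unpalatable as live ones, and walking off the pad fits. Live cells may shorten survival further through infection or by consuming or fermenting the sugar. A heat-stable, cell-bound toxin is possible but less likely, while the extra washes argue against medium carryover.

Add a separate sterile water wick in all three groups, replaced daily, and keep matched cups without it. Lack of water can shorten survival unequally across treatments, so your two-day gap may misrepresent the effect of live cells. Alongside, run each bacterial treatment with a separate plain sucrose pad, plus a water-only group. Three cups of 20 each will do.

Check intake too. Add about 0.5% w/v Brilliant Blue FCF to all three meals and score blue abdomens after a few hours and at 24 hours, squashing them on white filter paper if unclear.

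Little dye plus longer survival with water points to dehydration, and deaths tracking the water-only group point to starvation. Rescue by water or clean sucrose is not proof alone, since either can lower the dose. Compare live-cell loads with and without water by plating about six guts per group from spare cups at 24 to 48 hours.

For the next run, keep the water, try OD 0.1, 1 and 10 with matched killed controls, and use the highest density they drink normally. If they refuse them all, offer bacteria for 24 hours after an overnight fast, then return to sucrose. If well-fed mosquitoes with water still die on killed cells, toxicity becomes worth pursuing.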